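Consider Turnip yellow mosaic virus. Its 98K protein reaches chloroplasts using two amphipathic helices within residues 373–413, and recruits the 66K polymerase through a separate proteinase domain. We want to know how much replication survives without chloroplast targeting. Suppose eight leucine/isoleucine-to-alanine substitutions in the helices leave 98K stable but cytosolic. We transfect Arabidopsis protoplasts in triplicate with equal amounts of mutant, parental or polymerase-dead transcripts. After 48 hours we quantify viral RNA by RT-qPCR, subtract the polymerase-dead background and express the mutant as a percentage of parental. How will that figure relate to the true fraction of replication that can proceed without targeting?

The figure should be a fair estimate of how much replication proceeds without targeting, measured as RNA accumulated by 48 hours. We might wonder whether the substitutions also stop 98K binding 66K, since we would then blame mislocalization for a failure to assemble the replicase. For that to happen, the helices would have to supply part of the binding surface, or the changes would have to unfold the proteinase domain. However, recruitment belongs to a separate domain whose sequence we have left intact, and the mutant protein is stable, which argues against gross misfolding. Shortening hydrophobic side chains on amphipathic helices weakens their insertion into membranes, which is enough to explain the cytosolic location. We therefore expect 98K still to bind 66K.

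Subtracting the polymerase-dead signal removes the contribution of surviving input transcript, and the parental sample sets the scale. If the mutant is indistinguishable from that background, we conclude that no detectable replication survives without targeting. If it is reproducibly higher, the percentage estimates the share that does.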